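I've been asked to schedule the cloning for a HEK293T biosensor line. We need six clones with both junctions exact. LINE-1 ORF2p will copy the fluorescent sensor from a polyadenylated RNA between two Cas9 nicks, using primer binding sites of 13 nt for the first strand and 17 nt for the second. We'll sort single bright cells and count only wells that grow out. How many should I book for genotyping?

Poor survival after sorting would be the usual concern, but I'm counting established clones, so it doesn't enter this sum.

What does enter it is the assumption that a matching primer dictates the start of the copy. A tolerant enzyme with a taste for some other sequence can start off target and still make something functional. For ORF2p that sequence is poly(A), and the first flap probably primes on our tail some of the time. Bright clones could thus carry extra bases. If I booked eight, expecting nearly all to pass, I might get four and lose weeks repeating the sort.

With 13 nt, I should assume that about half the first-strand junctions are clean, however good the second-strand ones are (often over 95%). That means twelve clones just to average six, and around twenty for comfort. Better to order 30 nt sites, for roughly 80% at about the same insertion rate, and book twelve. Going to 50 nt would sacrifice efficiency. These are loose, locus-dependent numbers, so I'll sequence both junctions in the sorted pool before fixing the booking.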